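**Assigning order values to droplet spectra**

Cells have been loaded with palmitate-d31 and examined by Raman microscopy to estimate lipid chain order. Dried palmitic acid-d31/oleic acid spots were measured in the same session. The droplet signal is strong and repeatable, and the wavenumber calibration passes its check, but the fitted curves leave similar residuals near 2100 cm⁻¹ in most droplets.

**Likely cause:** Palmitate loading can produce ordered droplets whose band these fatty acid spots do not reproduce. Trying further ratios is unlikely to help.

**Remedy:** Replace the spots with phospholipid mixtures spanning DOPC/DPPC-d62 ratios of 0–8, which cover nearly the full cellular range. Confirm that each is uniform. Interpolate their normalized C–D bands, then refit for ratio, amplitude, background and linear baseline.

**Check:** Loaded droplets should now fall close to DPPC-d62 alone. If their peak lies at still lower wavenumber, record them as outside the calibration.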